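A virologist delivering red and green versions of a plant virus on one plasmid would expect them to found infections equally often. For unknown reasons, they may not. A calculation that insists on equality explains the shortage of two-colour cells by lowering the number of genomes that started replicating in each cell.

In MRI of brain blood flow, the customary assumption is that cerebrospinal fluid gives no signal. Some labelled water does arrive there, and the regression, having no proper place for it, raises the flow in adjacent grey matter. One estimate falls and the other rises, but each is paying for something that was stipulated without being measured.

Consider a worked case.

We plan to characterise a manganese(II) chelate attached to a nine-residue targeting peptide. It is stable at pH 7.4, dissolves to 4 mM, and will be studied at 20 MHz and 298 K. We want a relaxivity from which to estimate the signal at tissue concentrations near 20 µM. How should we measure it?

The conventional slope stipulates that each manganese ion is equally effective at every concentration. This corresponds to the equal colours or the silent fluid, and the dilute relaxivity is the estimate that would pay. Short gadolinium peptides can double their r1 between 0.02 and 2 mM, probably because they associate and tumble more slowly. For manganese this is only a suspicion, but it would make us overpredict the signal.

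Neither parallel tells us what curve to fit, so let each sample supply its own answer. From a stock assayed for manganese, prepare 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM. Calculate r1 = [1/T1 − 1/T1(buffer)]/c throughout, replicating the blank and weakest tubes, since a biased blank creates its own trend. Constant values permit one relaxivity. If they rise, report the curve and use its dilute plateau, or treat the lowest reliable value as a probable upper bound.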